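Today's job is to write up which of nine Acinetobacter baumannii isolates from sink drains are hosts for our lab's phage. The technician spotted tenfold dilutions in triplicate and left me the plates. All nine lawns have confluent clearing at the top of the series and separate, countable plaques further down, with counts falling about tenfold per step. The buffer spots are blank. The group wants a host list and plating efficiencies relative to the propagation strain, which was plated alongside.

Is anything here unresolved? Blank lawns or clearing without plaques would be, because A. baumannii can still support replication in broth in those cases. I would passage such pairs and titre them on a strain that shows plaques. But every isolate here has discrete plaques that track dilution, which already demonstrates repeated rounds of infection. Passaging would add nothing to the call. I'll list all nine as hosts, calculate each titre as plaques divided by the product of spotted volume and dilution, and divide by the propagation strain's titre to get plating efficiency.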